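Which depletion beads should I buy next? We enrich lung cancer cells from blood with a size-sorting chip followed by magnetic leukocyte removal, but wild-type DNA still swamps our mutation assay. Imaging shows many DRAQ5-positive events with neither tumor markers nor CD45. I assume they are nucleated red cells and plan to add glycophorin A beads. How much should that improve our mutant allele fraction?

Treating all unstained events as erythroblasts is common, but it can greatly overstate what those beads will remove. After your enrichment, bare nuclei can be the largest background class. They carry DNA but lack the surface antigens that beads bind.

Before ordering, stain an aliquot with fluorescent concanavalin A, DRAQ5, tumor markers, CD45/CD16, glycophorin A and CD41. Titrate the lectin on intact cells and isolated nuclei, since it also binds cell surfaces. Score lectin-positive events negative for all the antibodies as bare nuclei, and confirm absent cytoplasm in brightfield. Score nucleated events with glycophorin A alone as erythroblasts.

Now calculate e, the erythroblast count divided by all DNA-positive events. Assuming similar DNA content per event, perfect removal and no tumor loss, your allele fraction rises by a factor of 1/(1 − e). If e were one sixth, you would gain only 1.2-fold.

Measure several patients, because evidence on typical proportions is thin and some people have many erythroblasts. Also, do not assume the bare nuclei are all wild type. The stain cannot reveal their origin.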